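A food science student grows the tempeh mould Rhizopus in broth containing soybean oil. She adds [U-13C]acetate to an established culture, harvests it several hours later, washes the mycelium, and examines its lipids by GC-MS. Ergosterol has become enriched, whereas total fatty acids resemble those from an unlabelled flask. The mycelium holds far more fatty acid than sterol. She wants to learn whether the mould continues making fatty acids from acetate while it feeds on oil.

**What should she calculate before interpreting the spectra?**

She should divide expected tracer carbon incorporation by total fatty acid carbon, estimating each independently of the flat signal. This predicts the excess enrichment. If it approaches the scatter among replicate unlabelled flasks, her assay could miss synthesis.

**Why does labelled ergosterol not show that acetate feeds sterols alone?**

It confirms uptake, but a small pool is easier to enrich. The same amount of tracer in ten times as much carbon produces a tenth of the excess over natural 13C. Oil can enlarge the fatty acid pool without bringing in any label. Dilution is plausible here but unproven, so she should report enrichment as below detection.

**How can she measure the incorporation?**

She should repeat the incubation with [1-14C]acetate, for which natural background is negligible. She then extracts and transesterifies the lipids, resolves methyl esters and sterols by thin-layer chromatography, and counts each band. Dividing band dpm by medium dpm per nmol of total acetate gives nmol retained, which she normalises to time and biomass. Synthesis from other precursors is not counted.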